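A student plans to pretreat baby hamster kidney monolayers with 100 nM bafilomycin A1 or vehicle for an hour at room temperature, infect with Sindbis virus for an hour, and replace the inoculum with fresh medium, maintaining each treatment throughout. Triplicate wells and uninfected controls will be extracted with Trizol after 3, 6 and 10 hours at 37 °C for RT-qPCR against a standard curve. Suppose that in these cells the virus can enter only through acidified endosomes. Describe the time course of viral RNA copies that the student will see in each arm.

The assay counts all viral RNA, including genomes in particles that are stuck to cells or trapped in endosomes. Blocking entry therefore cannot give a zero signal. As a rough example, a million cells exposed to one infectious unit each, at 10 to 100 genomes per unit, receive 10⁷ to 10⁸ copies. Retaining a tenth leaves 1 to 10 copies per cell. Productive replication yields roughly 10⁴ to 10⁵ per infected cell, so residual inoculum may narrow the early difference but should not hide the later one.

The next question is whether the block is established in time and lasts. One millilitre of 100 nM bafilomycin contains about 6 × 10¹³ molecules, or tens of millions per cell, far more than the number of proton pumps. The concentration is also well above the low nanomolar range needed for inhibition. Room temperature slows drug uptake and proton leakage, but an hour is ample for processes that ordinarily take minutes to tens of minutes, and cooling slows viral uptake too. Because the drug is maintained, endosomes should not reacidify and release their trapped virus. A rare escaping infection could raise the late signal, but even 0.1% escape would leave it roughly a thousandfold below vehicle.

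In the vehicle arm, RNA should be starting to rise above input at 3 hours, climb steeply by 6 hours, and reach roughly a thousand times input or more by 10 hours, with the rise slowing if most cells were infected initially. In the bafilomycin arm, RNA should remain detectable near the input level, staying flat or declining slowly as trapped particles decay. The gap should therefore widen to several orders of magnitude, while uninfected controls show no specific signal.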